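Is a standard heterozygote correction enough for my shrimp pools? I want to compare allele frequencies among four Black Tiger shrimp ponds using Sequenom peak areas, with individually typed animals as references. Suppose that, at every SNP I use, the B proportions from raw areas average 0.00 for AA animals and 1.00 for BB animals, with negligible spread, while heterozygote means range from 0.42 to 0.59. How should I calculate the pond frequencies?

Yes, the standard correction is enough for those SNPs.

It falls short when homozygotes read well inside the ends of the scale. That does happen in Black Tiger shrimp, sometimes by about a quarter of the range, even after each peak's uncertainty has been subtracted to tighten the clusters. Adjusting the balance between alleles cannot repair those endpoints, so such SNPs need calibration against all three genotype means.

Your homozygotes already sit at 0 and 1, with practically no scatter to remove. What remains is the unequal response of the two alleles, which is exactly what heterozygotes measure.

For each SNP, calculate k as the mean of area_A/area_B among the reference heterozygotes. Then take the pool's areas and calculate:

B frequency = k × area_B / (area_A + k × area_B)

A pool with an area ratio of k now reads 0.5, while pure A and pure B stay at 0 and 1. Apply this to each well, average any replicates, and compare the four ponds on those frequencies.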